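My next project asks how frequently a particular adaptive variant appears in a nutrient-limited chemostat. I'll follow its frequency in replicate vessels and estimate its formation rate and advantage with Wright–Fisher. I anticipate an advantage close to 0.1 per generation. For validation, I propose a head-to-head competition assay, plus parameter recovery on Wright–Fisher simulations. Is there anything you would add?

Both checks can pass while the rate is wrong. The competition tests only s, and the recovery exercise tests Wright–Fisher against itself. When the data come from a simulated chemostat at your selection strength, it exaggerates the rate by a factor of three to five, and matching the effective population size does not bring the truth inside its credible region. In real cultures, expect its rate to sit severalfold above a chemostat model's, with both describing the early rise well.

I would build the inference around the vessel:

1. Obtain the dilution rate D, feed concentration S₀, yield Y, half-saturation constant k and ancestral maximum growth rate r.
2. For the ancestor, your variant and other adaptive lineages, set growth to gᵢ = rᵢS/(S + k) and density change to xᵢ(gᵢ − D). Nutrient S changes at D(S₀ − S) − Σxᵢgᵢ/Y.
3. Advance in brief steps with Poisson divisions, washouts and mutations.
4. Estimate both parameters by simulation-based inference.

Keep the competition assay to confirm s, and publish the rate from the chemostat fit.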